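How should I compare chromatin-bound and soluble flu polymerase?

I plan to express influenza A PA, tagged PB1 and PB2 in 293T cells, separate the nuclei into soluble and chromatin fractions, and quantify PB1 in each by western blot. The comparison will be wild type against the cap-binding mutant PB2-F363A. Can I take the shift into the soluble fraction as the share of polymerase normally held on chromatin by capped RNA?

No, because F363A can remove another interaction too. In 293T cells, for one influenza A polymerase at least, it forms normal trimers but associates with over fivefold less serine-5-phosphorylated RNA polymerase II (Pol II). It also moves about four times faster in nuclei lacking nucleoprotein and viral RNA. That does not tell us how it will fractionate, but this form of Pol II sits on chromatin, so you could not assign a shift to caps. An assembly check would give you no warning.

I would work in this order.

1. Express wild type and each candidate mutant with PA and affinity-tagged PB1. Include a mock transfection to show background binding.
2. At 42 h, purify through PB1 and blot for both PB2 and serine-5-phosphorylated Pol II. Compare each signal with wild type, relative to recovered PB1. This is the step that matters most.
3. If either signal is reduced, try an independent mutant. F404A is a candidate, since it retains assembly, Pol II association and normal mobility in the polymerase where F363A fails.
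4. Test your own construct against wild type in a direct cap-binding assay and a minigenome reporter. Although F404A is described as defective, it gives full cap-dependent reporter expression in another strain background, for unknown reasons. An unchanged chromatin fraction would mean little if your mutant still bound caps.
5. If F404A remains active, consider H357A/E361A. In that other background it gives no reporter expression but still assembles and replicates RNA, whereas E361A alone keeps about 40% of expression. Neither is known to retain Pol II, so return to step 2 with any replacement.
6. Fractionate the qualifying mutant beside wild type, using independent transfections and markers for both fractions.

Hold off on the F363A fractionation, and start with the purification of wild type, F363A and F404A.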